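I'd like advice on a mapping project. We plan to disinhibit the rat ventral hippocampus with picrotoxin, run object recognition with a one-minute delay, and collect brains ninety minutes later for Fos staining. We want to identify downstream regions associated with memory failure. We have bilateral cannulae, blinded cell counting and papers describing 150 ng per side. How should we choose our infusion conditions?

Both of your readouts depend on a single manipulation being as selective as its reputation. When a treatment has an unrecorded general effect, it can move two measures together, and their agreement then looks like a mechanism.

In your case, seizure activity could raise Fos widely, while disturbed exploration could weaken novelty preference. You might publish a map of seizure spread as a circuit for forgetting.

Although described as subconvulsive, 150 ng can produce seizure-related signs in most rats and cut their sample exploration, even without stressful procedures. So can 100 ng. That doesn't prove seizures cause the recognition deficit, but these effects belong at the top of your list of explanations. The literature is mixed, so let your own animals decide the dose.

Run a pilot that includes doses below 100 ng. Observe from infusion onwards, particularly at 5–30 minutes, logging wet dog shakes, facial twitching, wild running, clonic movements and loss of posture. Look for a dose with no signs and with sampling and line crossings comparable to saline. Only electrophysiology can exclude nonconvulsive seizures, so record from some pilot rats. Finally, include counterbalanced ventral muscimol at 250 ng in that pilot. Dorsal inactivation can impair one-minute recognition, so test whether your target region is needed instead of assuming that the short delay bypasses it.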